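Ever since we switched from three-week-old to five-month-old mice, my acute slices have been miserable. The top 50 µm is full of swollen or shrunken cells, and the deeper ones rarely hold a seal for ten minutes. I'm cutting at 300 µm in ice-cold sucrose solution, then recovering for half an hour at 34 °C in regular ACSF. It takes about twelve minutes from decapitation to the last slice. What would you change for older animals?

I'd switch to NMDG protective recovery and perfuse before dissecting. Adult neurons tolerate hypoxia and sodium loading poorly, and much of the swelling happens as they rewarm in regular ACSF.

The standard solution is, in mM, 92 NMDG, 2.5 KCl, 1.25 NaH2PO4, 30 NaHCO3, 20 HEPES, 25 glucose, 2 thiourea, 5 sodium ascorbate, 3 sodium pyruvate, 0.5 CaCl2 and 10 MgSO4. Titrate to pH 7.3 to 7.4 with HCl before adding the divalents, and aim for 300 to 310 mOsm. Make it fresh and carbogenate thoroughly.

Under deep anaesthesia, perfuse with about 25 ml, chilled, and cut in the same solution. Twelve minutes overall is reasonable, but get the brain out within a minute or so. Recover in NMDG at 32 to 34 °C for 10 to 12 minutes, using a timer because overexposure harms slices. Then hold for an hour at room temperature in the same recipe, with 92 mM NaCl replacing NMDG and 2 mM each of calcium and magnesium.

If the surface still looks bad, check vertical blade vibration, fit a fresh blade and slow to about 0.05 mm/s. If cells look healthy but seal poorly, try gradual sodium reintroduction during recovery, following the age-specific schedule in Ting and colleagues' 2018 protocol. Until you have NMDG, perfusing with your cold sucrose solution is a worthwhile first step.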